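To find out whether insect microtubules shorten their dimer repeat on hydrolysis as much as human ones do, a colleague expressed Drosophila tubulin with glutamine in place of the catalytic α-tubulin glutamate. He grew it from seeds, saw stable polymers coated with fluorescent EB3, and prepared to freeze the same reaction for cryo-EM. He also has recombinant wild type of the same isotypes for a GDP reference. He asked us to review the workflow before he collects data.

Blend the glutamine mutant (Q) into an excess of the corresponding asparagine mutant (N), and tune the blend to wild-type growth speed. Stability and EB3 coating are weak evidence of fidelity. Human Q has both, yet it polymerizes too fast, curves and expands by only about 0.8 Å, where the best mimic expands by 1.7 Å. A similar artifact here could pass for a species difference.

The starting recipe is 2 µM Q plus 8 µM N with 1 mM GTP. It was developed for human α1B/βIII and may not transfer to flies, so he should proceed as follows.

1. Hold total tubulin constant and image seeded growth with about 40 nM EB3. Include wild type, each mutant alone and closely spaced blends from 5% to 30% Q. Watch for segmented labeling with too little Q and curved, interrupted growth with too much.
2. Describe plus-end speed versus Q fraction with a saturating exponential. Read off the wild-type match and confirm that those polymers are straight and uniformly coated.
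3. Vary concentration C and fit v = (8 nm/13)(kon·C − koff). The on-rate should agree with that of fly wild type.
4. Follow turbidity and plot the inverse time to 10% of maximum against concentration. Compare slopes with wild type to test nucleation, which was never tuned.
5. Look for wild-type persistence length and mostly 13 protofilaments in glycerol-free buffer.
6. Pellet the polymers and measure their Q content by mass spectrometry, calibrated with known mixtures.
7. Freeze them without EB3, reconstruct the 13-protofilament class without imposed symmetry, and subtract the fly GDP rise. EB3 changes twist and spacing enough to conceal differences between mimics.

He should present the outcome as a comparison between mimics. Even the human blend binds EB3 about threefold more tightly than real growing ends do.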